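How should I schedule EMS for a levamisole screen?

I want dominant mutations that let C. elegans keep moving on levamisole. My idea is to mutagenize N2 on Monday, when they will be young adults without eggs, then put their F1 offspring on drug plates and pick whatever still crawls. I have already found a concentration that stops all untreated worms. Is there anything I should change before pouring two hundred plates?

Treating late L4s or young adults is customary, but it can fill an F1 screen with animals that never breed true. EMS lesions become mutations after a variable number of divisions, sometimes inside the F1 embryo. The likely result is a mosaic with resistant tissues and a normal germline. With adult parents, expect most candidates to fail.

Treat L2s instead, so that mutations become fixed in the parent's dividing germline. Hatch bleached eggs overnight without food, feed for about 16–24 hours at 20°C, and then apply EMS. Anything from L1 to L3 is acceptable, as the evidence favoring L2 over its neighbors is thin.

Spread the parents over many plates and test offspring throughout the brood. Sibling clusters usually amount to only a handful of worms. Single several crawlers per positive plate to allow for sterility, but count one line per plate.

Finally, test every candidate's F2 on levamisole. A heterozygote should give about three-quarters resistant progeny. If many fertile candidates give none, treat earlier.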